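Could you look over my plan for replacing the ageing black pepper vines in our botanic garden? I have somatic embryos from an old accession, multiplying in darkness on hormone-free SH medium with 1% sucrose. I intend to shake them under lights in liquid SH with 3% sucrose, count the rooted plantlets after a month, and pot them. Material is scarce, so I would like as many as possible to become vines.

Replace all the sucrose with 30 g/L glucose for conversion, leaving multiplication as it is. Pepper converted on sucrose gives respectable counts but weak taproots, and you could lose about half during hardening. Glucose gives thick, branched roots, and nearly all plantlets should survive under controlled conditions.

Use hormone-free liquid SH, renew it at day 15, and pot directly around day 30, covering with moist bags for 15 days. The evidence covers few varieties, so first take three flasks per sugar through hardening and compare surviving plants per starting embryo.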